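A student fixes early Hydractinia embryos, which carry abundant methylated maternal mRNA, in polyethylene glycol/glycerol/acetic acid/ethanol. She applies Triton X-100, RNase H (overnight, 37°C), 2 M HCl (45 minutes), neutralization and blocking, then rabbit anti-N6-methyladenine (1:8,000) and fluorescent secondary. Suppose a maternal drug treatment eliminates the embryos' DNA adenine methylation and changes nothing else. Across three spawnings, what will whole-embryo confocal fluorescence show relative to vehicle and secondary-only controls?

The treated embryos will most likely still fluoresce well above the secondary-only controls in all three spawnings, with whole-embryo intensity close to that of vehicle embryos.

The antibody recognises N6-methyladenine in RNA as well as DNA, and this protocol does not clear the RNA. RNase H cuts only RNA that is paired with DNA, so even an overnight digestion spares nearly all maternal mRNA. The HCl step will fragment and extract some RNA, but cannot be relied on to remove it. Because an early embryo has a large, mRNA-rich cytoplasm and few nuclei, the surviving RNA should dominate the total signal, and the drug leaves it unchanged. Nuclei may look dimmer if they are measured separately, but that loss will contribute little to the total. Secondary-only embryos will be dim because they lack the primary antibody that binds either nucleic acid.

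Persistent staining would therefore not mean that the drug had failed. She should add RNase A/T1, measure nuclear fluorescence, and confirm that DNase removes the remaining signal in vehicle embryos.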